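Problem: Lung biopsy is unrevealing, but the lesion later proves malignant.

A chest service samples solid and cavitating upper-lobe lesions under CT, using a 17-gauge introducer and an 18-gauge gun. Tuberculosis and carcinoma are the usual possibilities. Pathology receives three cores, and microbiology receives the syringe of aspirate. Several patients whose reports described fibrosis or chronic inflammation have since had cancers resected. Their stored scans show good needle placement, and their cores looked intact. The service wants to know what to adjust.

Remedy: Fix part of every such aspirate in formalin and order a paraffin cell block, even when the cores look excellent. After the last core, take out the gun, fit a 10 mL syringe onto the introducer, and aspirate before removing it. No second needle is needed. Try this after failed coring too, if the patient is stable.

Cause: An intact core may contain only the reactive tissue beside a tumor. Suction can collect malignant cells that the cores missed, but nobody sees them if the entire syringe is cultured. Although the block is the weaker test alone, accepting malignancy in either specimen may roughly halve missed cancers.

Precautions: Set aside sterile, unfixed portions for culture and tuberculosis PCR first, using minimum volumes agreed with both laboratories. Check the tip against the initial scan, because bleeding can enlarge the apparent target. Keep investigating suspicious lesions after benign pathology or a positive culture.

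Verification: The evidence is retrospective and from one center. Establish final diagnoses by surgery, repeat biopsy, microbiology or about two years of follow-up, then divide cancers found only by the block by all confirmed cancers.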